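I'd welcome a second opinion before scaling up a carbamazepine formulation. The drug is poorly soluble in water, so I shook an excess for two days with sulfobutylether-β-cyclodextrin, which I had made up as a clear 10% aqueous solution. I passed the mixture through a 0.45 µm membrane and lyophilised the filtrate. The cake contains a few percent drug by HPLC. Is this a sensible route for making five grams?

Yes, carry on with it. The time to question water is when the carrier is a nanosponge, a cyclodextrin polymer crosslinked into an insoluble solid. A sparingly soluble drug has little chance to enter such particles, and saving only the liquid leaves them behind. They may load much better from drug fully dissolved in ethanol, with the solid kept afterwards.

Your carrier, however, forms a clear solution of separate cyclodextrin molecules. Water drives carbamazepine into their cavities, more crystals dissolve as that happens, and the complex passes through the membrane. You are keeping the right fraction, and adding ethanol would tend to weaken the complex. A few percent by weight is reasonable because the host is roughly nine times heavier than the drug.

For five grams, hold the concentrations and temperature constant and increase the volume. Sample the liquid on successive days to confirm that dissolved drug has levelled off, then filter and lyophilise as before. Assay the cake, say whether your percentage refers to carrier or total powder, and check that it reconstitutes without cloudiness.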